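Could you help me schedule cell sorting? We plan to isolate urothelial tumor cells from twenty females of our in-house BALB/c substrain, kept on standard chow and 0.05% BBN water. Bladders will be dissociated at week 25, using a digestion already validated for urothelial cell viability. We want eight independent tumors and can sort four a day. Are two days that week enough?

Cell death during digestion is the usual concern, but your validation covers that.

Your booking, though, depends on tumors turning up at a customary place and time. Both can vary with the animal's strain and sex, and a harvest planned around the wrong host arrives late and takes the wrong tissue. You risk a depleted cohort, mostly cancer-free bladders, and the tumors you wanted going out with the carcasses.

BALB/c females treated this way commonly decline before week 20, most probably from invasive carcinoma of the renal pelvis or ureter. Upper tract cancer affects upwards of four in five evaluable mice by weeks 17–20, and bladder cancer one in five at best. This is unexplained, and your substrain needs checking.

Before booking, run a 17-week pilot, weighing from the first month and holding the chow constant, because diet can change the site. Section both renal pelves, whole ureters and bladders, including from mice that die. If the pattern holds, sort upper tract tumors near week 17, with spare mice for losses. If you specifically need bladder tumors, use C57BL/6 males.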